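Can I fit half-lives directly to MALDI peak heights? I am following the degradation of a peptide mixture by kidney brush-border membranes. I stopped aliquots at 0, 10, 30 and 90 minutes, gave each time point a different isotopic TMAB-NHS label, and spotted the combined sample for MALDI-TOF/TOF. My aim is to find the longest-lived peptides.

First remove all peptides containing His, Tyr or Cys, unmodified peaks included. TMAB-NHS impurities can iodinate His and Tyr and cyanylate Cys, draining those peaks by a different amount with each label. On any instrument, that can look like change over time.

Check for satellites at +125.897 and +251.793 Da (iodination) and +24.995 Da (cyanylation), although their absence does not prove a peptide is safe. Fit only sequences without these residues.

Your lots might be clean. Before assuming so, confirm that one time-zero sample, split among all four labels, gives equal peaks and negligible satellites.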